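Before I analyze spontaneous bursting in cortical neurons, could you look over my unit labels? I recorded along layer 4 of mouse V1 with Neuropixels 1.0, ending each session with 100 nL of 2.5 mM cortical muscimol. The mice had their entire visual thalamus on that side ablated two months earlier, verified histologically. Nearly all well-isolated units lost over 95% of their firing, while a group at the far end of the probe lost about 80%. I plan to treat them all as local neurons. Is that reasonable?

The ablation two months before recording decides this, and your plan is reasonable. Suppression becomes misleading when live thalamocortical axons run past the probe. Cortical muscimol can lower their firing by about 80%, so they are easily mistaken for local cells. In intact animals, one looks for continued firing beside nearly silent neurons, together with a slow, widespread second waveform peak. Reports on that effect are mixed, so check it by silencing the thalamus if you ever add intact controls.

In your mice, the neurons that supplied those axons are gone, and their terminals have had ample time to degenerate. You can proceed in the ordinary way.

1. Apply your normal quality criteria for refractory violations, amplitude stability and presence through the baseline period. There is no reason to relax them to rescue thalamic fibers.

2. Compare waveforms before and after the injection, so that a unit displaced by the fluid is not scored as suppressed.

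3. Divide each unit's rate after muscimol by its rate before, using periods of similar behavioral state.

4. Plot that fraction against distance from the pipette. The units that lost 80% sit together at one end, which most likely reflects less drug reaching them. A gradual change along the shank would support that reading.

5. Use the reconstructed track to confirm that those channels lie within cortex, and label the well-isolated units there as local neurons along with the others. Axons from other cortical areas are an unlikely contaminant, because their extracellular signals tend to be very weak.

6. Measure bursting in the period before the injection, using one burst definition throughout, and summarize the results by animal.

These recordings need no thalamic injection or special axon screen. When you write them up, describe the bursting as that of cortex chronically deprived of thalamic input.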